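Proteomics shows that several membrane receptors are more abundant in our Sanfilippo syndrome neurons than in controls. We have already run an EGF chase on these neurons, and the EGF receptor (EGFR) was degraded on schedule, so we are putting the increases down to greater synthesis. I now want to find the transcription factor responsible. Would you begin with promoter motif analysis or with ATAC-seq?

Either could have you blaming transcription for proteins that are simply not being cleared. Your chase excludes a degradation defect only for EGFR. Storage disease neurons can destroy that receptor normally while sparing one that travels differently, such as the lipid-raft coxsackievirus and adenovirus receptor (CAR).

First compare EGFR, CAR and any of your hits with a usable ligand in control, patient and enzyme-supplemented patient neurons. Do not substitute progenitors, which may conceal the problem. For CAR, start with 200 ng/mL recombinant canine adenovirus type 2 fiber knob for 15 minutes at 4°C. Warm to 37°C without ligand and blot at 0, 0.5 and 2 hours, adjusting if controls show little loss. Normalize to actin and plot each receptor as a percentage of its starting level.

A receptor that persists while EGFR falls points to cargo-selective failure, and enzyme rescue ties that failure to the deficiency. Surface labeling helps separate poor uptake from poor digestion. Entry route remains an unproven explanation, so CAR cannot speak for your hits. Check their turnover and mRNA before hunting promoters.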